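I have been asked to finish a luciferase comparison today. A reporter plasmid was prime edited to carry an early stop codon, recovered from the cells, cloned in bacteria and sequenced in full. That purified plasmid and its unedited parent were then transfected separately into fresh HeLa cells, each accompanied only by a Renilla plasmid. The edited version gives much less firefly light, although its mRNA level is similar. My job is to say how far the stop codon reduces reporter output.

Could anything besides the edit explain this drop? I would worry if these wells contained an editor and its guide, because a targeted nickase can lower reporter protein while leaving sequence and mRNA levels unchanged. Then I would need sequencing and the same pegRNA paired with a nickase lacking reverse transcriptase.

But these cells received only reporter plasmids, so nothing is targeting the gene. The ordinary comparison holds. I will divide firefly by Renilla in each well, average the replicates, and report the reduction as one minus the ratio of edited to parent.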